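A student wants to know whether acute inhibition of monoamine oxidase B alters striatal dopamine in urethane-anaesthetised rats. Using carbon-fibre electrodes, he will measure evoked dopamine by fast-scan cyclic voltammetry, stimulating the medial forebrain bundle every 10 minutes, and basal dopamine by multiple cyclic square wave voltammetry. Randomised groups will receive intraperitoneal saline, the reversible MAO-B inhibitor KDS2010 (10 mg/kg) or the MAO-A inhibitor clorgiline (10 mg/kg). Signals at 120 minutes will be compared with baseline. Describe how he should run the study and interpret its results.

If MAO-B limits striatal dopamine, KDS2010 should raise the evoked or basal signal relative to saline. The student should maintain body temperature, obtain stable baselines, calibrate the electrodes and confirm their placement. He should then analyse blind, express each rat's 120-minute signals as percentages of baseline, and compare groups with confidence intervals. Because MAO-A handles most dopamine oxidation in rat striatum, clorgiline should raise dopamine while KDS2010 changes it little.

Could KDS2010's reversibility hide an effect? The drug would have to be cleared or displaced within two hours, which is unlikely for a potent, brain-penetrant inhibitor at 10 mg/kg, especially as vesicular storage keeps competing cytosolic dopamine low. It is also highly selective over MAO-A, and an off-target action would have to cancel a real rise in both measurements to produce a false null.

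The straightforward interpretation therefore holds. A rise with clorgiline, with KDS2010 closely matching saline, means that MAO-A regulates striatal dopamine under these conditions and MAO-B makes little acute contribution.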